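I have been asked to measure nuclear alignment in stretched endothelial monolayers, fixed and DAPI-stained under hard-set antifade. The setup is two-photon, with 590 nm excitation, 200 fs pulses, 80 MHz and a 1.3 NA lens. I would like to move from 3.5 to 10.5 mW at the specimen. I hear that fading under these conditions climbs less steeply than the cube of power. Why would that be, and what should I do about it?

I can't name the cause. DAPI itself, the mountant, the wavelength and saturation are all candidates. The effect is solid, though: tripling here speeds fading about 3–9 times rather than 27, so I'll budget for nine.

What I need is the bleaching cost per photon. I'll fade three fresh fields at each power, with fixed gain and no clipping, then plot fraction remaining against cumulative background-subtracted counts, divided by each nucleus's initial brightness at one shared low power. If 10.5 mW fades no faster on that plot and structure survives, I'll use it. Otherwise I'll stay at 3.5.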